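Dear student,

Counting stained parasite vacuoles is supposed to tell us whether a kinase keeps interferon-induced proteins off them. Unfortunately, a thinly coated vacuole still counts, and generous interferon can mask the inhibition, possibly by swamping the kinase with target. Lower doses and intensity measurements expose it. A negative result can thus reflect how easily an assay is satisfied.

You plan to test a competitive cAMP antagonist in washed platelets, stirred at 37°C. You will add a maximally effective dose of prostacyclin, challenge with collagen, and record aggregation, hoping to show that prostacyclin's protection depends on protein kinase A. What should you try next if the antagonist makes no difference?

You too combine abundant stimulus with an outcome that a remnant of activity might sustain. Prostacyclin is your interferon, and an unaggregated sample your positive vacuole. You could abandon a working inhibitor, or a correct hypothesis.

Resistance in a function does not imply resistance in phosphorylation, because their reserves can differ. In vascular muscle, this kind of antagonist fully blocks analog-evoked phosphorylation and partly blocks receptor-evoked phosphorylation without lowering maximal function. Platelets may behave similarly.

To find out, blot kinase substrates after prostacyclin and a matched dose of 8-Br-cAMP. Loss of the analog's bands would confirm delivery, and I would then expect prostacyclin's to weaken. Next, titrate prostacyclin down to threshold with and without antagonist, looking for a rightward shift in protection.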